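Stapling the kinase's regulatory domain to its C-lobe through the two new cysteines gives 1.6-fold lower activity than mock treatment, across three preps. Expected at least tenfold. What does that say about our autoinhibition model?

It says little against the model until you know what fraction is stapled. A 1.6-fold drop leaves about 63% activity, which is just what you'd see if 37% of the kinase were completely off and the rest unaffected. Tenfold inhibition needs at least 90% stapling, and three preps can easily share the same incomplete yield.

I would work through the possibilities in this order.

1. Stapling may be incomplete. Quantify linked monomer in both stapled and mock samples by gel or mass spectrometry, using nonreducing conditions for a disulfide. With a bismaleimide, excess reagent can cap both cysteines separately, so loss of free thiols doesn't prove bridging. Reduce, desalt thoroughly and try one to two equivalents on 1 to 5 µM protein. With a disulfide, keep reductant out of the stapled sample's assay.
2. The mock may already be mostly autoinhibited. If it is closed about 90% of the time, and the closed state retains some activity, stapling has little left to remove. Compare it with wild type and a construct lacking the regulatory domain, then add the physiological activator. The model predicts that an unlinked mock will activate while the stapled protein resists. If your cysteines are only about 4 Å apart, a spontaneous disulfide may be holding the mock shut, possibly even in routine DTT. Titrate fresh DTT from 0 to 150 mM against mock, wild type and bismaleimide-stapled protein. If only the mock speeds up, repeat the comparison at the lowest concentration giving full recovery.
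3. The staple may hold the domains together without seating the inhibitory contact. Try a shorter linker or a second pair across the same interface.
4. The assay may hide the inhibition. If the domain competes with substrate, saturating substrate can mask its effect, so measure initial rates with peptide and ATP at or below Km. Check activation loop phosphorylation too, since it can override autoinhibition.

The most useful next experiment is a stapling time course, plotting activity against the fraction linked and extrapolating to 100%. Include treated single cysteine mutants, because modification alone could cause an effect this small.

If fully stapled protein stays active at two different pairs and still responds to activator, the model needs revising. That contact would then be insufficient for strong inhibition, and I'd look for another required interface or partner.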